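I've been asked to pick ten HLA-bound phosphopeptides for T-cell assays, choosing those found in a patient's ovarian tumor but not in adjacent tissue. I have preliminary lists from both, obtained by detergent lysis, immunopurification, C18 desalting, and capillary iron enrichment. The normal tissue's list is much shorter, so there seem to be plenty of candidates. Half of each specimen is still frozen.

My ranking depends on trusting absences, and I can't yet. C18 may have let hydrophilic peptides through and retained detergent or polymers that suppress ionization. A dirtier normal sample would make shared peptides look tumor-specific. I'll look for polymer ladders, then prepare the frozen halves using hydrophilic interaction (HILIC) tips.

I need 10 µL of polyhydroxyethyl aspartamide per tip. I'll load and wash in 90% acetonitrile with 20 mM ammonium formate at pH 3, then release the peptides with two 100 µL volumes of 50% acetonitrile/0.2% acetic acid. Phosphopeptide standards go in beforehand so I can tell whether both tissues recover similarly.

I can't afford a DNA clog, so my lysis gets 100 U/mL Benzonase, 2 mM MgCl₂, and no EDTA. Before Fe-NTA, I'll esterify the thoroughly dried peptides twice in the hood with anhydrous 3 M methanolic HCl, stopping at 15 minutes each time to limit side reactions.

The benefit for phosphopeptides is unproven, so I'll test both cleanups on any spare eluate. Then I'll choose the ten.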